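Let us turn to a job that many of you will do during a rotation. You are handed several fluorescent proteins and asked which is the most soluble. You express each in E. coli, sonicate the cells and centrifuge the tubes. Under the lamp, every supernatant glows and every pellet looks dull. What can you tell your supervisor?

You can say only that sonication extracts them. Aggregated protein can still fluoresce, and sonication can disperse it so that it looks dissolved. To judge solubility, skip the sonicator. Rock the cells for 15 minutes in a mild detergent, B-PER, at 4 mL per gram, then spin for 10 minutes above 20,000 × g. Bring the pellet to the supernatant's volume, subtract background, and calculate the supernatant's share of their combined fluorescence. This is bench wisdom on which labs disagree, so test it yourselves by lysing one culture both ways, with soluble mEGFP confirming complete lysis.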